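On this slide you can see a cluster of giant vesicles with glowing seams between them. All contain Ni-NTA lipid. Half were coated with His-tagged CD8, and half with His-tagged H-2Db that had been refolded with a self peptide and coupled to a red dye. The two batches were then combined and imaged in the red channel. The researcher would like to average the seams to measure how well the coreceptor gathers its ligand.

The ligand is refolded, dye-coupled class I MHC, and its vesicles can touch each other. Unlike many anchored proteins, it can produce adhesive, glowing seams on its own, so that average could overstate CD8's contribution.

Examine H-2Db vesicles by themselves at the same coating density. After removing background, divide seam brightness by the two free membranes' brightness added together. Overlap predicts one, and a lipid dye should agree. Any protein excess is your self-binding baseline. Then give CD8 vesicles a second color and score mixed seams separately before crediting the coreceptor.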